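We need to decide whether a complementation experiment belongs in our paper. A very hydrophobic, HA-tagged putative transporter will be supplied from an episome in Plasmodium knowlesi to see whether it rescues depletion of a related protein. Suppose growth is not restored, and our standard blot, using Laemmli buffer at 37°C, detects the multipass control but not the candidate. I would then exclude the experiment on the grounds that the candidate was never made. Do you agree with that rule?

That rule could discard an informative result, since failure to rescue means something different when the candidate is present. A very hydrophobic protein in P. knowlesi lysate can leave an empty lane after 37°C treatment yet give a band after room-temperature incubation, even though other multipass proteins are readily seen. This is a bench observation on a single protein rather than a controlled finding, but act on it before writing "not expressed".

Harvest the complemented line under your growth assay conditions and lyse it with protease inhibitors. Reduce viscosity with DNase I, then combine the lysate one to one with 2X Laemmli buffer and let it stand at room temperature for roughly 45 minutes. Blot it beside an untagged line, allowing for a weak band as much as about a fifth below the calculated mass.

A lane that stays empty calls for comparing both temperatures on one fresh lysate, followed by transfer, construct and immunofluorescence checks if neither works. If a tag-specific band appears, keep the experiment and report that the candidate was detectably expressed but did not restore growth.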